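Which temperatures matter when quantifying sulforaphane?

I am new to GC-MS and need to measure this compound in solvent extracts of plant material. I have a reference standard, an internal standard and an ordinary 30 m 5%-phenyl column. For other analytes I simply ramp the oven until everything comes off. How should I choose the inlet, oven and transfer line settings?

Best answer: Think about time as well as temperature. Sulforaphane is heat-sensitive, but it crosses a split inlet and the transfer line quickly. It stays in the column for minutes, so an ordinary ramp can decompose it however cool the inlet is.

With helium at 1.5 mL/min, start at 60 °C for 1 minute and rise at 10 °C/min to 150 °C. Remain there until elution is complete, starting with 14 minutes, and only then bake out at 280 °C. Choose 225 °C and a 20:1 split for injection, and 250–290 °C for the transfer line.

Next, scan your pure standard and follow the breakdown product, 3-butenyl isothiocyanate, at m/z 113 from start to finish. Its sharp early peak reflects only inlet damage. Column damage produces a hump with the same spectrum just before sulforaphane. Lower the elution temperature until that disappears, then aim for 100 × product area / (product area + sulforaphane area) below 1%.

Support for these settings is limited, so judge any quicker program against the hold by both the hump and the response relative to your internal standard.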